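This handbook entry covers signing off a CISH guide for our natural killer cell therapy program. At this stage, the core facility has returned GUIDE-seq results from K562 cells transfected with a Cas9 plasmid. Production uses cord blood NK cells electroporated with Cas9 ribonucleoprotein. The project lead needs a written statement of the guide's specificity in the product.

1. Predict sites genome-wide, accepting up to three mismatches within the 19 PAM-proximal bases, because tag capture can overlook real targets.
2. Combine every prediction with the K562 hits. Those hits can all be unedited in NK cells while a predicted site is edited.
3. Deep-sequence the full set in production-condition NK cells and matched controls, since site rankings may not transfer between systems.
4. Recheck faint signals in another donor, because they may be noise.
5. Record each site's source and detection limit. Evidence on miss rates is sparse, and no panel is complete.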